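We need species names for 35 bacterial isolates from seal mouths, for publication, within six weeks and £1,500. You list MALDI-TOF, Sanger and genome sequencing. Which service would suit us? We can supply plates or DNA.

I'd choose genome sequencing. Seal mouths often yield undescribed species that MALDI-TOF libraries miss, and Sanger 16S often cannot separate close relatives. Genomes give publishable identifications by comparison with type strains, using about 95 to 96 per cent average nucleotide identity as the species boundary.

Your budget allows about £43 per isolate, which is tight, so request a quote for short reads at 30-fold coverage or more, including VAT and delivery within four weeks. Supplying DNA from pure cultures may reduce the price, and analysis through TYGS is free.

If that exceeds the budget, send fresh plates for MALDI-TOF to group the isolates by spectrum, then sequence genomes from one per group and any ungrouped ones. Include high scorers, since a species missing from the library can pass as a close relative. This may not hold for every genus or library, so check each group's name against its genome. Freeze stocks first, and expect to report some only to genus, as possible new species.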